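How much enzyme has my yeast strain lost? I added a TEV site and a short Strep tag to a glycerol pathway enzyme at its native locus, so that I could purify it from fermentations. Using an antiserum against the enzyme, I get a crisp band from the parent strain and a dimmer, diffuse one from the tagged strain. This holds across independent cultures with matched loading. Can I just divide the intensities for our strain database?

That division gives you relative blot signal, but you do not yet know that any enzyme is missing. A short tag can change how a protein runs and is detected, making a normal amount look low in every replicate. Your diffuse band is a reason to check. Since the tag is cleavable, remove it and compare the strains again.

First make sure your antiserum recognizes the enzyme that remains after cleavage. Break cells from several independent cultures of each strain, keeping them cold. Avoid boiling, SDS and cysteine-alkylating inhibitors such as iodoacetamide, because you need conditions in which TEV stays active.

Split each extract in two, including the parent extracts. Add TEV to one half and buffer to the other, and incubate them side by side. Try a pilot with one part TEV per fifty parts protein by mass for an hour at 30°C, at pH 8 with 1 mM DTT. Use more protease or time until the enzyme has no Strep signal and runs as a single band near the parental one. A partial digest could leave a false deficit in place.

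Only then denature the samples and blot all four conditions together. Measure the entire band region, including any smear, and normalize to loading. Work out mean tagged signal divided by mean parental signal separately for mock and digested extracts, with confidence intervals across cultures. Check that digestion has not altered the parental signal.

Enter the digested ratio in your database. Recovery to about one means that the loss was an artifact of detection, whereas a persistently low value points to a real reduction. This artifact is documented for a single protein, so your enzyme could go either way. Confirm the answer independently, for example by immunostaining permeabilized cells for the native enzyme.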